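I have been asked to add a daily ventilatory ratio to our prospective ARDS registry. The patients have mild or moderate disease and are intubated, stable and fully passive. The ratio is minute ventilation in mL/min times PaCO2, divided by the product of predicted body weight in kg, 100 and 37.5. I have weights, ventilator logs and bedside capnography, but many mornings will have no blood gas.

Above all, I must take the CO2 term from the first exhalation after a 10-second end-inspiratory hold. Ordinary end-tidal PCO2 could read 40 when arterial is 50, shrinking the ratio by a fifth. That deficit does not behave as fixed dead-space dilution. After a hold and a long expiration, it disappears on average.

I will log minute ventilation first, at the usual settings. If the patient can tolerate a pause, I will set 10 breaths per minute at 1:2 for a 4-second expiration, keep oxygen unchanged, hold once and read the end of the plateau. Then I will restore the settings, rejecting any trace showing effort.

That value enters the formula with nothing added, since it already averages 1–2 mm Hg above PaCO2. Its error SD of about 3 means that a ratio based on 50 mm Hg could be off by nearly 15%, so small daily changes deserve little weight.

Support for this is limited. Whenever a gas is due, I will have it drawn just before the hold and check agreement.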